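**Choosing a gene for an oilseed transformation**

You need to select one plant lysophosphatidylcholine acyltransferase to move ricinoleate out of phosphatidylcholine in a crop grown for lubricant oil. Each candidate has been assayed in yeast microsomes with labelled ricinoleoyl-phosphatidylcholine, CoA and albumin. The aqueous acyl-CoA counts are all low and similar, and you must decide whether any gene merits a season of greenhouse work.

Rerank the candidates before rejecting any. Yeast thioesterases quickly destroy ricinoleoyl-CoA despite albumin or an unlabelled acyl-CoA trap, so even your best enzyme will leave mostly free ricinoleic acid. Isolate that acid from the chloroform phase by thin-layer chromatography. Add its dpm to the acyl-CoA dpm, including protein-bound material, subtract the empty-vector total, and divide by specific radioactivity. Choose using these values, provided that the CoA scavenger dithionitrobenzoic acid, in excess over free thiols, reduces both products to traces. Release that persists suggests phospholipase activity.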